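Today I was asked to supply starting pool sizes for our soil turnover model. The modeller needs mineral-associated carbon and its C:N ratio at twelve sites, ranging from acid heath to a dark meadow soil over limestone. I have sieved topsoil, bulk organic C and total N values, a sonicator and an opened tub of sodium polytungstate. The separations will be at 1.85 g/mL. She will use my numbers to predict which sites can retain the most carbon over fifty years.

Whatever I lose at the bench, her model will treat as carbon that never existed. My instinct is to rinse the heavy pellets clean, but they will be saturated with sodium, and diluting the salt probably disperses them and dissolves organic matter. Three rinses could remove about a tenth of total soil carbon. The meadow may lose more than the heath, which would distort her ranking. I will therefore leave the pellets unwashed.

First, I will analyse the powder for C and N, since some will stay in every sample. If it carries nitrogen, my C:N ratios will be too low, so I will order a low-nitrogen grade and test that.

Second, I will use that one liquid for all sites, calibrate sonication in it and record starting dry masses. The light fractions get their normal rinse.

Third, after the last spin I will aspirate as much as possible, transfer each pellet to a tared dish with any water used to move it, and dry to constant mass at about 50 °C.

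Fourth, I will weigh each with its salt, grind all of it and store it in a desiccator. Where there is carbonate, weighed subsamples need acid fumigation in the hood for organic C. I will also discuss the residue with the analyser operator.

Fifth, pool C (g/kg soil) = measured C (g/kg fraction) × salt-inclusive mass / starting dry soil mass. The dilution cancels. I will repeat this for N and divide the two pools for C:N.

Sixth, recovery = 100 × summed pools / bulk content. I hope for about 85–100% for carbon, while nitrogen above 100% would point to contamination.

The differences in washing loss between soils rest on little evidence. I can check by washing spare heath and meadow portions, but only the unwashed values will go into the model.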